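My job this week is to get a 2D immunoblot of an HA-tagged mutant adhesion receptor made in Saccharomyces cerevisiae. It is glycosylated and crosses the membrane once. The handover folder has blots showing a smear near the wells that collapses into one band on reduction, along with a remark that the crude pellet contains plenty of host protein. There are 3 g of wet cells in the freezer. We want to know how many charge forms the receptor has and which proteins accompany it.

I must keep detergent away from these membranes until they enter the complete reducing buffer. Triton X-100 would be the obvious way to clean a dirty pellet, but it can enlarge anchored aggregates so that they no longer dissolve for focusing. I could lose most of the receptor in the last spin.

I'll start with 1 g of cells, lysed in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. My preclear will be just 800 × g for 5 minutes, because even a brief hard spin can bring aggregates down. From that supernatant I'll collect membranes at 16,000 × g for 45 minutes at 4°C.

I can skip washing, or rinse with 1 mL of lysis buffer and spin again. Adding 1 M NaCl would strip peripheral proteins, but it needs rinsing out and might cost me large chaperones, so I'll omit it.

The drained pellet goes directly into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is fine in this mixture. After mixing for an hour at room temperature, I'll spin at 16,000 × g for 45 minutes at 20°C, save both fractions, and bring the supernatant to 0.5% ampholytes.

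Support for this approach is qualitative and narrow, so I'll boil the pellet in 4% SDS with DTT and blot equal proportions of both fractions. Recovery is the supernatant signal over their sum. Any added wash gets checked against unwashed material. An aliquot extracted without DTT, with the full 45-minute spin, will test for disulfide linkage.

Finally, I'll blot the 2D gel, since dissolved protein may still fail to focus. Very basic partners may need non-equilibrium pH gradient electrophoresis. Any old Triton-treated samples that resist dissolving can go to reducing SDS-PAGE.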